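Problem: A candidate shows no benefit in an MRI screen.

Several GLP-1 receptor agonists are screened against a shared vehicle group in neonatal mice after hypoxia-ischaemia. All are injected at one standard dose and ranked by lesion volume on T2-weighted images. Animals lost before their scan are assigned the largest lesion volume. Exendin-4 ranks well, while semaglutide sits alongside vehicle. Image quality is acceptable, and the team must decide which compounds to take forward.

The usual response is to drop the lowest-ranked compounds, but a fixed-dose ranking mixes efficacy with side effects. Semaglutide can make injured pups hypoglycaemic within half an hour, and for at least a day, at a dose that is tolerated with exendin-4. The added injury and deaths can conceal protection, and lesion volume cannot separate these effects.

Before dropping it, do the following.

1. Add glucose readings for every compound and vehicle, taken before injection and 30 minutes, 2 hours and 24 hours afterwards. This is the most important check, and it must use injured pups because tolerance in healthy ones may not carry over.
2. Tabulate deaths for each compound. Present lesion volumes both with the assigned values and for survivors alone.
3. Treat falling glucose with an initial 2 mg/g of oral glucose. Measure again to see whether more is required.
4. Find each compound's dose separately. For long-acting semaglutide, try single injections from about 0.1 to 0.5 µg/g. Require smaller lesions, normal glucose and no excess mortality.
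5. Before blaming penetration, assay brain cAMP, an indirect marker of engagement, 30 minutes after intraperitoneal injection. Do not count on subcutaneous delivery as a remedy, since it can still cause hypoglycaemia.
6. Image six new groups: vehicle, the screening dose and a reduced dose, each with and without glucose. Masking is supported if supplementation makes the screening dose outperform supplemented vehicle.
7. Take temperatures once pups are back with the dam, because cooling could flatter a compound.

These doses are starting points drawn from sparse data in one mouse strain treated immediately after injury. Hypoglycaemia has not been proved to cause the lost protection, which is why step 6 varies dose and glucose independently. Where readings remain normal, examine exposure, treatment timing and the screen's statistical power.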